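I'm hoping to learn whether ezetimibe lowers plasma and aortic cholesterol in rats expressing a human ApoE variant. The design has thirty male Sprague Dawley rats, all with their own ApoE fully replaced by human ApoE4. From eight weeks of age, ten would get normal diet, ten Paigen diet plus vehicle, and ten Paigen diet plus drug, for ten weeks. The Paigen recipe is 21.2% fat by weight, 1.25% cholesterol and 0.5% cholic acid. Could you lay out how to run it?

You can start all thirty as designed. The concern with this recipe arises when ApoE is missing or defective. Among young Sprague Dawley males, it kills ApoE em1Sage knockouts in about two weeks and rats carrying only human ApoE2 within three. Outcomes are not uniform across labs, so people using those genotypes should verify survival in their own animals. Yours carry ApoE4, and such males survive four months on the diet, comfortably longer than your ten weeks. Routine monitoring suits them.

1. Let the rats acclimate on normal diet, then weigh them and take baseline blood samples.

2. Assign cages to the three groups at random, balancing body weight and spreading littermates across treatments. Use several cages per group so that a cage effect cannot pass for a drug effect.

3. Start both Paigen groups on the same feed lot at eight weeks old. Give drug or vehicle by the same approved route and schedule, and give vehicle to the normal-diet group too, so that handling is equal.

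4. Carry out your facility's usual health checks. Record weight and food intake weekly, because a group that eats less also takes in less cholesterol.

5. Sample blood midway and at the end, keeping the time of day and fasting conditions constant.

6. At ten weeks, collect the same aortic segment from each rat. Rinse out the blood, trim away the surrounding fat and assay coded samples, expressing cholesterol relative to tissue weight or protein.

7. Compare the two Paigen groups for the drug effect and the two vehicle groups for the diet effect, allowing for shared cages in the analysis.

Order the full ten weeks of feed and book the start date.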